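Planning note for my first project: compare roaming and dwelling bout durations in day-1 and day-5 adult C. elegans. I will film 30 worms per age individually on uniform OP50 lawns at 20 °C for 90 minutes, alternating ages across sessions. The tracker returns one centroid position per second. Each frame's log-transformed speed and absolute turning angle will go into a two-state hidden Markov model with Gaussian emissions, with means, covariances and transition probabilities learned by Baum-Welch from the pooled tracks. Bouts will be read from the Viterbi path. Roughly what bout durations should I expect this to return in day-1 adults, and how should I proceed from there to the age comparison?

Roaming and dwelling are usually described as lasting minutes, but your model has no knowledge of that timescale. It will choose whichever two states best explain the one-second measurements.

At that resolution, a dwelling worm alternates between pauses, short advances and reversals, while a roaming worm also hesitates briefly. When the animal is nearly still, centroid jitter produces almost random turning angles, and the logarithm stretches tiny speeds into a broad tail. Moving versus paused is therefore likely to be the strongest split available.

You might expect the transition probabilities to suppress brief switches, but Baum-Welch learns them from those same fluctuations. The model also treats successive frames as independent given the state, so a few correlated slow frames count as repeated evidence for a switch. Viterbi decoding will remove some isolated flickers without recovering minute-long states. My rough expectation is bouts of a few seconds to a few tens of seconds, although the exact figure depends on your tracking noise.

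That would carry into the age comparison. Older worms tend to move more slowly and pause more, so they could show different decoded durations without any change in roaming or dwelling persistence. Alternating ages handles session effects and pooling gives a common state definition, but neither fixes a model that detects the wrong behavior.

As written, the analysis is likely to measure runs and pauses. Average speed and turning over roughly 10-second windows before taking logs and fitting, which should bring you closer to roaming bouts of a minute or a few and dwelling bouts of several minutes or longer. Before comparing ages, check the decoded states against a few blindly hand-scored videos from each group. Once they agree, compare durations with the worm as the replicate, treating bouts cut off by the end of tracking as censored.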